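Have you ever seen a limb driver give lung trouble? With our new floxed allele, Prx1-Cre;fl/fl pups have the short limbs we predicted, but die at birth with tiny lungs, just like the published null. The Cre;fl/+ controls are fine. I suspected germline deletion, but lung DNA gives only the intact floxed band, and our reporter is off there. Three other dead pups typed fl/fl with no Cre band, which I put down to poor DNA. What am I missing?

Those three Cre-negative pups are probably typed correctly, and they suggest that your floxed allele is a null or severe hypomorph without Cre. That would explain why homozygotes resemble the published null, heterozygotes are fine, and the lung shows no recombination. DNA good enough to type as fl/fl should usually give a Cre band too.

Retype them with an internal control in the Cre reaction, then count the healthy, weaned Cre-negative fl/fl mice in your records. If they appear at the expected frequency, this explanation becomes much less likely, but an occasional survivor doesn't exclude it. The decisive test is an fl/+ intercross without Cre, collected at E18.5. Compare lungs, limbs, transcript and protein across genotypes. Small lungs and reduced or abnormal gene product in the homozygotes would settle it. Normal qPCR alone won't clear the allele, because a short amplicon can be present when little protein is made.

The commonest culprit is a retained neo or gene-trap cassette. If it is flanked by FRT sites, cross to a Flp deleter and retest the homozygotes. If there is no cassette, even an intronic loxP site may have disrupted splicing or a regulatory element, or targeting may have introduced a mutation or rearrangement. RT-PCR across the floxed exons and long-read sequencing of the locus should help separate these. Such faults generally mean using an independent founder or remaking the allele.

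If Cre-negative homozygotes prove normal, look at the chest. Prx1-Cre is also active in the sternum and parts of the body wall, and a small or malformed thorax can restrict lungs that have never seen Cre. An Alcian blue and alizarin red preparation, after inspecting the diaphragm and palate, would be the next step. Germline deletion is effectively excluded provided your PCR can detect the deleted allele, but keep passing Cre through the father, since this driver can recombine in the female germline.

For now, hold off calling the short limbs a tissue-specific result, because a defective allele could produce them too, and Cre;fl/+ controls would not reveal that. Only shortening beyond that in Cre-negative fl/fl pups can be attributed to local deletion. If you saved those three pups, measure their limbs today.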